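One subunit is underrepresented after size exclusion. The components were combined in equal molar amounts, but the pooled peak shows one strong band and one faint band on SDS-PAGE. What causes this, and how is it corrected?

Most often, the mixture was not truly equimolar in active protein, or the complex partly dissociated on the column. First, though, run the input beside the peak, because small subunits bind less stain. If the band ratios match and the peak has shifted, the complex is probably fine.

Otherwise, run a gel across all fractions. A separate peak of the faint subunit suggests an inactive portion or unequal stoichiometry, while material in the void indicates aggregation. Recheck concentrations, spin the stocks and add the faint subunit in 1.5- to 2-fold excess.

A trail of that subunit indicates dissociation, so load more concentrated sample, try 100 mM salt and run cold. Salt screens binding between oppositely charged patches, so such complexes may need as little as 5 mM NaCl, provided they stay soluble and you check specificity without a column. Pool narrowly, since the free larger subunit often overlaps the complex. If the imbalance persists, try coexpression with the tag on the faint subunit.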